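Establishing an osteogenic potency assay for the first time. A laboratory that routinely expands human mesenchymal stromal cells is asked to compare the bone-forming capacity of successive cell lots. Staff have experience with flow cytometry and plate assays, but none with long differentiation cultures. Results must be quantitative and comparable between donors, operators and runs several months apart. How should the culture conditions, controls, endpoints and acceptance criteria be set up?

Use calcium deposition relative to a banked reference lot as the main readout.

1. Fix the passage, reserve one serum lot, and seed triplicate collagen-coated wells at 20,000 cells/cm².
2. Induce at confluence in alpha-MEM with 10% FBS, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 3 mM added sodium phosphate, pH 7.4. Phosphate release from the usual beta-glycerophosphate varies with donor ALP and feeding. Results differ between labs, so first pilot against 5 mM beta-glycerophosphate. Feed gently every three days to prevent peeling.
3. Include reference, uninduced, fibroblast and cell-free wells each run.
4. Measure day 7 ALP and day 21 to 28 (fix one day) acid-extracted calcium and phosphate, washing with Tris-buffered saline and normalizing to DNA from sister wells. A molar calcium-to-phosphate ratio well below 1.63 suggests nonspecific precipitation.
5. Provisionally require intact layers, replicate CVs below 20%, negatives near background and readings within the standards. Set reference and lot limits from at least six runs across operators.

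Mineralization predicts bone formation imperfectly, so that claim needs in vivo validation.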